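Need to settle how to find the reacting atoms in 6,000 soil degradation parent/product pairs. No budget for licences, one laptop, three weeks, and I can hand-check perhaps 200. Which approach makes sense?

I'd use RDKit's maximum common substructure search, cross-checked with LocalMapper, both free and practical for 6,000 pairs on a laptop. Soil pairs are usually unbalanced, which makes RXNMapper riskier: it can map existing atoms onto added ones, inventing bond changes.

Standardise the structures, align each pair, and label parent atoms whose neighbours, bond orders, hydrogen count or charge change, including attachment points for gained or lost groups. Give the substructure search a timeout of about five seconds. It works well for small changes, but less so for ring cleavage or rearrangements. Merge symmetry-equivalent atoms before comparing.

Spend 50 checks on a pilot, 80 on disagreements and 70 on a final random sample to estimate accuracy. The best method for soil chemistry is uncertain, so compare both in the pilot, counting exact and partial matches separately. Flag unresolved pairs as uncertain. If your data came from enviPath, look for attached transformation rules first, as these can identify the reacting atoms directly.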